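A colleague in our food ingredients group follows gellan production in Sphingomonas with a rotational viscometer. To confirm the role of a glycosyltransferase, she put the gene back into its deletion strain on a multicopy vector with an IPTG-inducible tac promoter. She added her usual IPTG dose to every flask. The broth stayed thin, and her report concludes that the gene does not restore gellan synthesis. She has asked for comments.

The report needs flasks without IPTG, treated as a primary test. Multicopy tac constructs leak, possibly supplying ample enzyme, whereas overproduction can mimic the deletion.

Run the deletion strain and wild type, each with gene or bare vector, with and without IPTG. Compare viscosity at similar growth phases and densities. Consistent thickening from the uninduced gene counts as rescue. If inducing the gene thins or slows the wild-type culture against its vector control, disregard failure at that dose. The precedent is slim and involves another promoter, so retain the induced flasks too.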